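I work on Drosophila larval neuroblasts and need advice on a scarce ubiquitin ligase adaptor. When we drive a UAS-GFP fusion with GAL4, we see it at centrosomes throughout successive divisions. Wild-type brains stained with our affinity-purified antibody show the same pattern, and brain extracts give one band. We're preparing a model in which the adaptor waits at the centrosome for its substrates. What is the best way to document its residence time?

Measure it in flies carrying mNeonGreen in the adaptor's own gene. GAL4 can supply enough protein to make temporary binding appear continuous. Staining can create that appearance too, if the antibody recognizes a resident centrosomal protein of similar mass, which neither purification nor a single band excludes. With both open to error in the same direction, their match does not establish that the adaptor waits there.

1. Confirm the insertion by PCR, and check that development and neuroblast division times are normal.
2. Cross in red tubulin and film explanted brains at low illumination through complete cycles.
3. If you struggle to see the adaptor, make a tandem mNeonGreen allele. Returning to GAL4 would sacrifice the native dosage you need.
4. Score arrival and departure against mitotic entry and anaphase in each cell, reporting means, standard deviations and cell numbers.

Build the model on those movies, treating gaps as "not detectable" because tagging and sensitivity have limits. Nothing yet shows that your antibody cross-reacts. Staining null clones would check, and genetically validated staining would count as good evidence.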